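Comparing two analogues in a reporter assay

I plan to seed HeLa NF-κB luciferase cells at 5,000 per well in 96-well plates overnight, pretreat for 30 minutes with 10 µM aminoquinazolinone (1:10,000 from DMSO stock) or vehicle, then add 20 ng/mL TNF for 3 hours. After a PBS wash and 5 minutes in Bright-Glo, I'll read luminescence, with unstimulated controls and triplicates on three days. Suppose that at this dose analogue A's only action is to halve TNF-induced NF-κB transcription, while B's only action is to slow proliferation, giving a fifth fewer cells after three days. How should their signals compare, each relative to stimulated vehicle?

The first thing to compare is B's rate of action with the length of your assay. A fifth fewer cells after 72 hours corresponds to a growth rate lower by about 0.003 per hour. Your cells see the compound for only 3.5 hours, so the deficit at lysis is roughly 1%. Even completely stopping cells that double daily would cost only about 10% in that time. B would need to kill or detach cells quickly to resemble A, and you have specified that it does neither.

Next, consider whether saturation could hide A's effect. TNF at 20 ng/mL is probably near maximal, but you have defined A as halving the induced transcription under these conditions, so that is already accounted for. Three hours is enough for luciferase to accumulate, and with equal protein turnover, half the message should give about half the new enzyme. Some 5,000 to 10,000 cells make far too little luciferase to exhaust Bright-Glo during a prompt read, and five minutes is adequate for lysis.

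Finally, basal luciferase sets a floor that A does not lower. With tenfold induction, vehicle gives 10 units and A gives 1 plus 4.5, or 55% of vehicle. With only fivefold induction, A gives 60%. Induction would have to be very weak for this to obscure the difference, and your unstimulated wells will measure it directly.

You should expect A to read roughly 50 to 60% of stimulated vehicle, or about 50% once you subtract the unstimulated signal from both. B should read about 99%, which will be indistinguishable from vehicle. The assay as planned will separate the two clearly.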